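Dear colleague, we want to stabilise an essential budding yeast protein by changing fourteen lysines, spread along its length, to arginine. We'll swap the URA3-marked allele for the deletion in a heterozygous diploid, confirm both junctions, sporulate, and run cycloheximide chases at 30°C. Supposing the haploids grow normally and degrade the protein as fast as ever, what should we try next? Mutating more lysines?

Before adding changes, consider that yours will enter a cell that still holds the original sequence. Scattered differences can be erased in that company, probably by recombination or repair using the intact copy, while a selected marker stays put. Your diploid's other chromosome could thus restore a lysine that suffices for degradation, and you would go hunting for sites you had already found.

A multisite allele can arrive incomplete despite correct marker exchange and junctions. So your next experiment is to amplify the whole gene from haploids of several independent transformants and read all fourteen codons, particularly those far from URA3. Interpret growth and chases only in complete mutants. If lysines keep returning, put the allele with its native promoter on a centromeric plasmid, recover spores carrying both plasmid and deletion, sequence again, and compare with wild type on that vector.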